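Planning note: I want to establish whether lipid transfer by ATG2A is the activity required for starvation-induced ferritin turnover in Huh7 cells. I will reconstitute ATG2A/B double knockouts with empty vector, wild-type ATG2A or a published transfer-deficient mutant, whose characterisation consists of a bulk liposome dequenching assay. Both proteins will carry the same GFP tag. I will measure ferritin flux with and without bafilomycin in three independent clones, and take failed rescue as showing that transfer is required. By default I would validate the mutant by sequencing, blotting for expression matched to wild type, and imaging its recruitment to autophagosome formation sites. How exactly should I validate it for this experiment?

Failed rescue implicates transfer only if the mutant has lost transfer and kept everything else, so let's ask what else could separate it from wild type. The tag is shared, sequencing excludes stray mutations, and matched blots deal with abundance. Three clones, each receiving all three constructs, make a clonal accident unlikely. Bafilomycin disturbs iron supply and therefore ferritin synthesis, which limits how literally we read the flux, but it is unlikely to mimic a clean split between wild type and mutant.

Recruitment is less reassuring than it looks. When autophagosome formation stalls, early factors accumulate at the stalled sites, so a mutant that binds poorly could still give convincing puncta. Arriving there also doesn't show that it holds two membranes together or engages its partners. ATG2A tethers the ER to the phagophore and binds ATG9A and WIPI4, and substitutions that obstruct its hydrophobic groove could distort the rod enough to impair those functions.

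Does the published assay exclude that? Bulk dequenching depends on membrane binding and tethering as well as on lipid movement through the protein, and fusion can contribute too. A mutant that simply cannot bridge liposomes could therefore score as transfer deficient. It could also pass all three of our default checks and fail to rescue, giving exactly the result we planned to attribute to transfer.

That risk survives, so we keep the defaults and add two tests before the flux experiment. First, we purify both proteins and compare tethering and transfer on the same liposomes across a subsaturating concentration range, with dithionite quenching to exclude fusion. We need to see transfer lost while tethering matches wild type. Second, we compare ATG9A and WIPI4 co-immunoprecipitation from the starved, reconstituted cells. If the mutant passes both, failed rescue is good evidence that transfer is required. If it fails either, we need another mutant, because this one could show only that ferritin turnover needs functional ATG2A.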